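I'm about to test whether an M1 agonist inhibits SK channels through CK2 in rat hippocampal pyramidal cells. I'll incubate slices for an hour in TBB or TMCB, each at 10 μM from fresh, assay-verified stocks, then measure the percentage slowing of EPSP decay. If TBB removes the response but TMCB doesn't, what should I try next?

A dead TMCB stock would be most people's guess, but yours will have been verified. Consider instead that your measurement pools several processes. A drug acting on two of them reports only their net result, which can misrepresent either. Lake ecologists meet this with BES, which inhibits methane-making microbes yet can raise methane output, possibly through photosynthetic bacteria.

Their error understates the target, whereas yours could overstate it. CK2 inhibitors can lengthen EPSPs unaided, TBB more than TMCB, and TBB can do so with SK already blocked. Its apparent success might just mean that decay has little room left to slow, while the agonist goes on closing SK channels. Percentages of a pre-incubated baseline won't show that.

Experience differs among labs, so inspect your raw time constants, then apply TBB after apamin for 20–30 minutes. Further slowing makes the block inconclusive. Next, test CK2 directly on SK tail current, using perforated patch with 1 μM TTX and 10 μM XE-991. Record at baseline, in agonist and in 100 nM apamin. Run vehicle, both inhibitors and 200 nM Go6976 for the competing PKC pathway, and ask which treatment keeps the apamin-sensitive current from falling.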